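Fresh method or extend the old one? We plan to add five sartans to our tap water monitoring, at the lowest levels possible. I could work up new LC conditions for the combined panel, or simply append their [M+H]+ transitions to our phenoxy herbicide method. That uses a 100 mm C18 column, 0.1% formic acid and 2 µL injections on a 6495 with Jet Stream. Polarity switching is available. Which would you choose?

Work out what appending would assume: that conditions good enough for one group of analytes will be good for the newcomers. With electrospray additives, that is unreliable. One group may be nearly indifferent to a choice that dominates another's sensitivity, even when both groups are acids.

Your herbicides are the indifferent group. Their quality controls would go on passing while the sartans gave perhaps 10% of what they could, and you would miss low concentrations in the tap water.

So work up new conditions, starting from 1 mM ammonium fluoride. On Jet Stream, it can give most sartans about ten times the [M+H]+ response that 0.1% formic acid does. Phenoxy acids as [M−H]− differ by only 20–40%, despite fluoride's reputation for helping negative mode. The cause hasn't been established, and the size rests on one laboratory's experience, so don't count on all five reaching it.

Make a mixed standard at 5–10 ng/mL, since a stronger one may saturate and conceal the difference. Inject replicates with each additive, checking both polarities. Flush thoroughly between additives and open up your scheduled windows, because the pH change moves peaks. Calculate the fluoride-to-formic-acid ratio of mean areas for each compound, and confirm that the weaker transition reaches a signal-to-noise ratio of 10 at a lower concentration. Then choose the additive that the sartans favor, and run them in positive mode alongside the herbicides in negative mode.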